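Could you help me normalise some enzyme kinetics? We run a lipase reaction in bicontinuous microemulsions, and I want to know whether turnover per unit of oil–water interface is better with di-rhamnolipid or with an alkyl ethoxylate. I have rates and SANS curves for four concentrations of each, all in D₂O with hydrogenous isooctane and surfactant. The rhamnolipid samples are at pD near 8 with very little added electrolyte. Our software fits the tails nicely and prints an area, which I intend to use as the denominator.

Hold off dividing by the rhamnolipid areas until they have passed a plateau test and a geometric check. Large hydrated sugar headgroups probably add film-like scattering to the tail. The usual fit compensates with too little roughness and too much area, which would make your enzyme seem slower in rhamnolipid even if it were equally active in both systems.

Start with Teubner–Strey fits to the peaks, recording the period d and correlation length ξ. Multiple scattering can lower ξ in strong scatterers. Next, determine the incoherent background independently if you can, so that it cannot absorb real signal. Subtract it and fit I = Kq⁻⁴exp(−q²t²) for trial values of K and the roughness t.

Now graph q⁴exp(q²t²)I against q over the whole tail. It should be flat past the peak. Move the background and t within believable limits. Any hump or climb that persists means there is no valid Porod region, a real possibility for deprotonated di-rhamnolipid with so little salt. Shortening the range only hides this.

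Work out S/V = πφ(1−φ)K/Q, where φ is oil volume over oil-plus-water volume and Q = ∫q²I dq is handled the same way throughout. Then find a = (d/2)(S/V)/[φ(1−φ)]. About 6–7 is normal, while 8–10 points to inflation. Matching K/(2πΔρ²) cannot clear the result, since K is shared. Within each series, log d against log S/V should have a slope of −1 once strongly humped curves are excluded. A salted control helps identify the problem but has a different area.

Ethoxylate areas with clean plateaus are usable as they stand. For rhamnolipid curves with plateaus, mark S/V, t and the normalised rates as apparent. For the rest, withhold t and drop the fitted area. Finally, renormalise both series with S/V ≈ 14φ(1−φ)/d, stating that it is model-dependent. The headgroup mechanism is unproven and the bias is only estimated indirectly, so claim a difference in turnover only if it survives this second normalisation.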